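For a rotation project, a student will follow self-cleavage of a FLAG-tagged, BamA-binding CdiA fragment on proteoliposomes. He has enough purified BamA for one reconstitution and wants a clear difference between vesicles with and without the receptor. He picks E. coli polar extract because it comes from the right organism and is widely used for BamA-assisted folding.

**What is he likely to see?**

He will probably see no cleavage in either sample. CdiA apparently inserts itself after docking, so lipids suited to BamA's folding activity need not suit it.

**Which lipid should he use?**

He should reconstitute BamA in DMPC and react it at 25 °C for four hours. Saturated C10–C14 phosphatidylcholines support cleavage, and DMPC is best.

**Will background spoil the comparison?**

It should not. Measuring cleaved/(cleaved + uncleaved), he can expect about a tenth on empty vesicles and upwards of two thirds with BamA.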